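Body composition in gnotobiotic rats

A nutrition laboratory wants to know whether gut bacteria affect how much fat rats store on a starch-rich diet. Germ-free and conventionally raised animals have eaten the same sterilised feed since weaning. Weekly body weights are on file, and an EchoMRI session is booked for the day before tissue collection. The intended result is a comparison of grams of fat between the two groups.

The comparison should rest on dissected fat depots. Germ-free rodents develop a greatly enlarged caecum, and EchoMRI appears to count a variable share of its contents as fat. A leaner germ-free animal can therefore give the same reading as a conventional one.

Subtracting the caecum from body weight leaves the false fat signal untouched, and the error is too erratic for a correction factor. Scanning after caecum removal brings its own artefact, which can raise readings in conventional animals.

At necropsy, one worker weighs the rat, then removes and weighs its full caecum. A second, who sees neither the caecum nor the group label, weighs the interscapular brown, inguinal white and visceral white fat, cut to fixed boundaries. For each depot, fit:

depot mass = intercept + group effect + slope × size

Size is live lean mass or body mass minus full caecal mass. Report the depots as an index of adiposity.

The evidence is limited and comes from mice. Check it in rats by plotting scanned fat against summed depots, looking for higher or more scattered germ-free readings.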